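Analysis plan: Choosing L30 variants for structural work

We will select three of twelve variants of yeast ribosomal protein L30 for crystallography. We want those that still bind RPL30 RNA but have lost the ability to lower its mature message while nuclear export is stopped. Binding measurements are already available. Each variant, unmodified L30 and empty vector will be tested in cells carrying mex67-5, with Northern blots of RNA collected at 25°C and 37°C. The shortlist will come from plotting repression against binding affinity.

The shortlist requires a control with enough mature RNA to lose. Export arrest alone can let the nuclear exosome deplete that RNA, making functional variants appear defective and sending the wrong proteins to crystallography.

Scores will therefore come from mex67-5 rrp6Δ, with wild type and single mutants as controls. An empty-vector pilot spanning 15 to 120 minutes will identify the earliest harvest with ample spliced signal and little old cytoplasmic RNA. We will estimate that remainder as 2^(−t/h), for time t and half-life h.

Spliced and unspliced bands will be normalised separately to SCR1. Each score will be 1 − S(variant)/S(empty vector), using spliced signal S at matched strain, temperature and time, and will be compared with its preshift value.

Because evidence for this remedy is slight and laboratories disagree, selection will proceed only after three checks. Deleting RRP6 must raise the blocked control, unmodified L30 must lower it, and in situ hybridisation must confirm retention. If the control approaches the detection limit, variants will remain unclassified. Otherwise, we will choose the three weakest repressors with preserved binding.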